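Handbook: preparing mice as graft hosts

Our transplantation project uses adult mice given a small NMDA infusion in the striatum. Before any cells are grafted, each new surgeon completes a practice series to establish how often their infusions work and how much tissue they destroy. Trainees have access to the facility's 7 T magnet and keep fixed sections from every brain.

NMDA causes early swelling, which appears bright on T2 images, and glia later fill the area where neurons died.

1. Judge success by scanning at one hour, because brightness is then most extensive, while vehicle and failed infusions produce little.
2. Never report that volume as damage, since it runs around fivefold too high.
3. Multiply summed NeuN-negative areas by section spacing. Cresyl violet also labels glia, so low-power outlines capture about half, and less months later.
4. Verify timing and both stains in your first mice, because this guidance comes from rat thalamus and laboratories disagree.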